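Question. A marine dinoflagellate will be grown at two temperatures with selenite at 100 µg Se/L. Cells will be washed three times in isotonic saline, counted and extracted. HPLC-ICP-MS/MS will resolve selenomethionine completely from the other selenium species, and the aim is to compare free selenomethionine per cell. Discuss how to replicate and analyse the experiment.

Model answer. Unequal growth is the natural concern, but counting the washed cells allows for differences in yield.

A subtler issue is that whole-cell extracts pool the interior with whatever adjoins it. Tension images of a cell's lower membrane have a comparable problem, reading high at the rim probably because upper membrane contributes. Here saline may well leave selenite on the cells, which would inflate intracellular selenite and depress the organic percentage.

To mislead, however, that selenite must enter the quantity being compared. Selenomethionine has its own peak and is divided by cell number, so external selenite appears in neither numerator nor denominator.

Keep the saline washes. Grow several independent cultures per temperature, harvest at the same growth stage, and randomise the injection order. Treat each culture as one replicate, and report the difference in selenomethionine per cell with a confidence interval.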